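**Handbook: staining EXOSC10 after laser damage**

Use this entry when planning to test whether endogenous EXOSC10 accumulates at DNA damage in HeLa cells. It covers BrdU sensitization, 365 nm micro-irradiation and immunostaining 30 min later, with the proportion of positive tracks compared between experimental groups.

A quick stain may wrongly suggest no recruitment, because EXOSC10 is concentrated in nucleoli and its stripes image poorly.

1. Apply 40 nM actinomycin D for 1 h before irradiating. The protein enters the nucleoplasm and stripes become plainer.
2. Avoid high doses, since RNA polymerase II inhibition hinders recruitment.
3. Co-stain γH2AX to find the tracks.
4. Compare once with vehicle, to confirm that the drug is needed and improves stripes without increasing γH2AX. If so, pretreat all groups alike.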